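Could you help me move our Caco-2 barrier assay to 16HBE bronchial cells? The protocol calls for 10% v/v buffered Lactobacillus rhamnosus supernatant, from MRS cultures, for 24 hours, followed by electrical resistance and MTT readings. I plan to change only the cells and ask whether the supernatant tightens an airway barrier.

Cell lines can differ tenfold in MRS tolerance, perhaps through differing defences. About 3% plain broth halves the MTT signal of bronchial BEAS-2B within a day, so check 16HBE before borrowing 10%.

Titrate uninoculated, pH-matched MRS twofold from 40% to below 0.1% under your assay conditions, with untreated wells and cell-free blanks. Find the highest dose preserving about 90% of both readouts. If 10% fails, try supernatant beside broth from 4% down to 0.0625%, accepting that dilution could weaken any benefit. Judge barrier effects only where broth alone passes.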